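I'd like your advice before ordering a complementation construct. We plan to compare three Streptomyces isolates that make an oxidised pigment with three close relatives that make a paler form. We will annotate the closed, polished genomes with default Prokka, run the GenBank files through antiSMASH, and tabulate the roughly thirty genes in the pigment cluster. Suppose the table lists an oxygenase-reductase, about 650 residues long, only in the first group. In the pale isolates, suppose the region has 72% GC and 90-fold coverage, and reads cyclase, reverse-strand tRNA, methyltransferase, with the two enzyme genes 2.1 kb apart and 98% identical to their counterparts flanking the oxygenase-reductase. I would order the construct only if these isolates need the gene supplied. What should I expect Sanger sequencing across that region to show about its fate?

My first thought is that the pale isolates have lost the gene, but does the spacing allow that? A 650-residue protein needs 650 × 3 = 1,950 bases. The gap is 2,100 bases, leaving 2,100 − 1,950 = 150 for spacers. That is just the room the gene would need, and a tRNA of under a hundred bases explains very little of it.

Could the assembly be wrong? Closed, polished genomes at 90-fold coverage make that unlikely. Could unrelated DNA have replaced the gene? Elements do integrate at tRNAs, but a replacement of just the right size between flanks that are 98% identical would be quite a coincidence. A frameshift or nonsense mutation remains possible, although I would then expect Prokka to call at least one sizeable fragment.

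That brings me to the tRNA, an odd resident of a pigment cluster. Prokka predicts tRNAs with Aragorn and by default discards coding sequences that overlap them, even on the opposite strand. GC-rich DNA can yield spurious tRNA calls, and a few substitutions could tip a shared sequence over the threshold in one lineage. Given an annotated GenBank file, antiSMASH uses the supplied genes, so it would inherit the omission.

Doesn't the pale colour argue for loss? It suggests less oxidation, but altered expression, a missense change or a defect elsewhere could also produce that.

So I expect Sanger sequencing to match the assembly and show the oxygenase-reductase still present, most likely as an intact reading frame with a false tRNA call on its opposite strand. I am very confident that it has not simply been deleted and fairly confident that it is intact, though that would not prove activity. I would hold the order and first translate the 2.1 kb you already have, aligning it with the protein from the oxidised-pigment isolates.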